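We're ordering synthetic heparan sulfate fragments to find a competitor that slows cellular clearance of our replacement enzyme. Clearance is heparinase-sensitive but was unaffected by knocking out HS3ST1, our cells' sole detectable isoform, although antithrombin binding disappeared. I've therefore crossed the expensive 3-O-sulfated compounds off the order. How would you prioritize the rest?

Put several 3-O-sulfated motifs back on the order, each paired with a partner lacking only that sulfate. Your knockout excluded a need for HS3ST1-dependent antithrombin sites alone. Neither transcript testing nor antithrombin excludes other 3-O-sulfated structures, and limited evidence suggests that the bulk can survive.

To choose motifs, profile lyase digests of both genotypes by LC-MS/MS with isotope-labeled standards, including tetrasaccharides, and favor those that persist. Then compare each pair in clearance competition assays. Stronger inhibition indicates a preference for that motif, although added charge alone might explain it.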